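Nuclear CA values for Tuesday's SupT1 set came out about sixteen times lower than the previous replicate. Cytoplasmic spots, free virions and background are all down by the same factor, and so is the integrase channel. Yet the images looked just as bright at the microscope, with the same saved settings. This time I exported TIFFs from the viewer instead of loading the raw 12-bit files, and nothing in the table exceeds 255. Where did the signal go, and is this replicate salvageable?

Your signal was almost certainly rescaled by an 8-bit export. Twelve bits hold 4,096 levels and eight hold 256, which explains both the sixteenfold drop in everything and the ceiling of 255. The replicate is fully salvageable from the raw files.

1. Open the originals directly, using Bio-Formats if you're in Fiji. Measure the same spot in a raw file and its TIFF, and expect a ratio near 16.
2. Rerun the whole analysis on the raw files with the previous replicate's settings. Include spot detection, because fixed thresholds will have missed objects in the exports.
3. Check that background and free virion intensities now resemble the previous replicate, and that voxel sizes are right.
4. If your pipeline needs TIFFs, save them as 16-bit with no scaling or display adjustments.

If you can't find the originals, look on the microscope computer before it gets cleared. Failing that, multiplying by 16 gives approximate values, provided every image was exported linearly over the full range, without auto-contrast or gamma. Convert to 16-bit before multiplying, or the values will clip. You won't recover the lost precision, which matters most for dim nuclear CA spots, so flag that replicate. Expressing background-subtracted nuclear CA relative to free virions in the same image also cancels the scale factor and helps comparisons between days.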